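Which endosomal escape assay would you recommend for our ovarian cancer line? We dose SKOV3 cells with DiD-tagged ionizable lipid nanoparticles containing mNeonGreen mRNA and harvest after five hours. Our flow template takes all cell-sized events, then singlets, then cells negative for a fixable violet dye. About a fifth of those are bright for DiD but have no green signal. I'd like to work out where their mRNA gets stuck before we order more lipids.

Hold the order until you know whether that fifth is healthy. Nanoparticle-damaged cells can look exactly like this, and a fixable dye may miss a large share of them. The evidence comes from one dye in HeLa cells, so verify yours directly.

Start by overlaying the DiD-bright, non-green singlets on a scatter plot alongside untreated cells. If they sit lower in forward scatter at similar side scatter, gate them apart from the main cloud.

Then dose fresh wells and leave an aliquot unfixed. Add propidium iodide (5 µg/mL) and titrated Annexin V in binding buffer containing calcium. Keep it dark at room temperature for 15–30 minutes, top up with buffer, and acquire unwashed. Compare your violet dye against this on nanoparticle-treated cells, because success with heat-killed cells is no guarantee.

If the shifted cells stain, record them as damaged or dying. Give counts, frequency, DiD and reporter signal for each population, and recheck whenever dose or timing changes. An escape assay makes sense for any non-expressers left in the unstained main cloud.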